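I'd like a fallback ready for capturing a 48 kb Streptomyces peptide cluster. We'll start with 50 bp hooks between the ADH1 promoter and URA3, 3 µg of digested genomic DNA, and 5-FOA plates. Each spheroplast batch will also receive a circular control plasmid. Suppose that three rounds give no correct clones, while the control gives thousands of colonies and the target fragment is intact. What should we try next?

Poor spheroplasts would be everyone's first suspect, but a control that good would clear them.

That would leave a feature that repetition never changes: the sequences that seek the target have been trimmed to fit within the selection machinery. If a component is marginal because of where it has been housed, further attempts inherit the same weakness. Removing the housing may help, but also forfeits whatever it was doing for you.

Your hooks are confined to a slot that accepts about 130 bp, and they would probably be recombining too poorly. It would be premature to conclude that yeast can't carry the cluster. The obvious escape, long arms with no URA3, tends to bury any real clones among end-joined empty vectors.

Instead, keep the cassette and move the homology outside it, where it can be long. Amplify roughly 1 kb at each boundary, within the restriction fragment. Assemble them in genomic orientation as left arm, promoter, cut site, URA3, right arm, in a backbone stripped of the old cassette. Keep the linker short and its site unique, and linearize there. The arms work despite lying back from the ends, and reclosed vector still kills its host. This can recover clusters that short hooks miss, though the evidence is sparse and doesn't separate arm length from position. Use 0.1–0.2 µg vector with your 3 µg of DNA, select for the backbone marker on 1 mg/ml 5-FOA, and screen both ends and the middle by PCR. If empties dominate, check that the uncut construct confers 5-FOA sensitivity.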